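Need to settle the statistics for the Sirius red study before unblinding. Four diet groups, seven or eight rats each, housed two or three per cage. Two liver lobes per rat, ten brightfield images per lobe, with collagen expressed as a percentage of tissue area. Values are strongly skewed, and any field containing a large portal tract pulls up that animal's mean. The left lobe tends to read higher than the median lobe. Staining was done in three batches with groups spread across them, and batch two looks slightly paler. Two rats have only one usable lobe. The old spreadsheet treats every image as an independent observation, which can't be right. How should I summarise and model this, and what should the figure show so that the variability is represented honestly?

I'd average to one value per lobe and fit a linear mixed model to the logged values. Images are subsamples, and because diet is presumably delivered by cage, cage belongs in the model.

- While blinded, set a size cutoff for masking large portal tracts and vessels, and exclude capsule. Keep small tracts and septa, which may carry real disease.
- For each lobe, divide total collagen area by total tissue area, then take the log.
- Fit diet, lobe and batch as fixed effects, with random intercepts for cage and rat within cage. Use Kenward-Roger degrees of freedom, given only about three cages per diet.
- Keep both rats with one lobe, since the model adjusts for which is missing.
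- Check threshold overlays in batch two now, because a batch term only corrects a proportional shift.

Prespecify your comparisons, using Dunnett against control or Tukey for all pairs, and report ratios of geometric means with 95% confidence intervals. As sensitivity analyses, repeat without masking and with lobe medians.

Plot one point per rat, adjusted for lobe, on a log axis, with colour for batch and cage mates grouped together. Overlay the model's diet estimates and confidence intervals, and give both rat and cage numbers in the legend. Individual fields can go in a supplement.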